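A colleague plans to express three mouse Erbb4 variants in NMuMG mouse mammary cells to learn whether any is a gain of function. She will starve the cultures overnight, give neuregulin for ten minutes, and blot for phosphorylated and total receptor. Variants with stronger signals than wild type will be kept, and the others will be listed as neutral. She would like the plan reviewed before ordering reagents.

The experiment is a sensible start, and a reproducible increase over wild type at comparable expression is enough for a positive. The neutral list is the part to change. In human MCF10A cells, activating ERBB4 variants can match wild type after a brief pulse and still exceed it after eight days without EGF in 10% serum. Her rule could therefore dismiss the very variants she wants.

The benefit of longer deprivation has not been established in NMuMG, so she should run her pulse first and mark each match "undetermined". She should then retest those variants after several days of growth factor deprivation, as long as her cells tolerate, with and without 50 ng/mL neuregulin-1β. Wild type and the mouse counterpart of S303F belong in the same run. She should probe for phosphorylated receptor, total receptor and a loading control, and measure growth in parallel.

A raised phospho/total ratio would justify keeping a variant. If a variant still matches wild type, she should write "not detected in this model" when the S303F counterpart stands out, and leave it undetermined when that control fails too.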